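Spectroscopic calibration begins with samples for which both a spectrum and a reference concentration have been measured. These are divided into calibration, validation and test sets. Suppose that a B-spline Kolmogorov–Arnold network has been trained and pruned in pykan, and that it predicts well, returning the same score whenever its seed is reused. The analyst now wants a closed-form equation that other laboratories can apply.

A reproducible network does not guarantee a reproducible equation. Symbolic conversion picks an elementary function for every edge and fits its constants, apparently amplifying tiny numerical differences. Identical runs may yield nearly identical formulas or useless ones, so converting once per seed hides part of the uncertainty.

First, prepare each conversion. Pass the full calibration set through the pruned network immediately beforehand, since pykan works from its latest cached activations, which may represent one mini-batch. After converting, refit all constants together for about 200 steps with the sparsity penalty off. This can improve accuracy, but failures remain possible.

Second, and most importantly, replicate at two levels. Train about ten seeds, then repeat at least three about six times each, in both shared and fresh processes. Include the worst seed and the one intended for publication, because stability at one says little about another. Verify that the networks reproduce, and save each equation at once.

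Third, record network accuracy, printed-equation accuracy, term count and fidelity on validation samples. With equation predictions e and network predictions n,

fidelity = 1 − Σ(e − n)²/Σ(n − mean(n))².

Reject values below roughly 0.5 and count them as failures. This cutoff has little evidence behind it and detects only catastrophes, so inspect accuracy too and measure your own failure rate.

Finally, select the equation before examining the test set. Give its coefficients, seed and test score, with the median, range and failure count stated separately within and between seeds.

When the formula is the product, also train with Chebyshev, power or Gaussian radial edges, which need no conversion. Cross-validate the basis, seed before initialising weights, and scale inputs to [−1, 1] by training ranges, clipping and flagging values beyond them. Expect similar accuracy, possibly with more terms. This option matters most when the inputs are individual channels, which tend to convert less faithfully than latent scores.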